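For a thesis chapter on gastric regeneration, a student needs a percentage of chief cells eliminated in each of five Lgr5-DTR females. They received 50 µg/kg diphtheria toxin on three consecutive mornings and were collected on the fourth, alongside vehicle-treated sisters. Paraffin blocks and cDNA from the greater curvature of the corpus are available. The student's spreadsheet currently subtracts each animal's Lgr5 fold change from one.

That spreadsheet could report zero killing in a mouse that has lost almost every chief cell. To see why, split the RNA by source:

Total Lgr5 ≈ (chief cells × transcripts each) + (other expressing cells × transcripts each).

Toxin shrinks the first term. However, chief cell loss raises stromal Rspo3, which probably induces Lgr5 in the remaining gland and isthmus. Over three days, the second term can replace everything lost. In situ hybridization cannot rescue the estimate, since a positive cell need not be a chief cell.

We therefore need cell number directly. Stain for gastric intrinsic factor (GIF), GSII and Ki67. Let G be a mouse's GIF+ cells per vertically sectioned gland, and V the vehicle mean for that region. The fraction remaining is G/V, giving depletion = 1 − G/V. List possibly transitional GIF+GSII+ cells separately.

Pilot a success threshold around 80–90%. Because staining can vanish without death, also verify missing cells by histology and look for proliferating neighbors.

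Support for full compensation is sparse and inconsistent across laboratories, so keep both spreadsheet columns and compare them.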